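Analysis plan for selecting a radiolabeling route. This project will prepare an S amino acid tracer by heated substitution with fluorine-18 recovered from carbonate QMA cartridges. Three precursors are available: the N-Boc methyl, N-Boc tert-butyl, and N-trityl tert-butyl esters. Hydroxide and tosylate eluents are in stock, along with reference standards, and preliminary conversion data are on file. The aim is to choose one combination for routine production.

We will rank routes by retained enantiomeric excess, because conversion cannot reveal racemization. After resolving a racemic standard by chiral HPLC, we will calculate 100 × (S − R)/(S + R) for each precursor and product.

Protection will be compared first, under matched conditions, since existing evidence is limited. We expect trityl to preserve configuration almost fully, Boc/tert-butyl mostly, and Boc/methyl hardly at all with either eluent. Tosylate still displaces base from the resin. Its cartridges will receive only water, because bicarbonate conditioning raises eluate pH.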